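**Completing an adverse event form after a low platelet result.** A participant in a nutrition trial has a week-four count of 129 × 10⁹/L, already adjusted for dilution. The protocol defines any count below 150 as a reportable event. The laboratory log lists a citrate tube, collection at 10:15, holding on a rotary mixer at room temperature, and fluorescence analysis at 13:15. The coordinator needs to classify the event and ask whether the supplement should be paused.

Platelets in citrate form clumps while they wait, and gentle rotation makes this worse. Expect about 30% to disappear from the count in three hours, around twice the loss in a stationary tube. The customary 10–20% margin is therefore insufficient.

1. Verify the logged additive, delay, mixing and counting mode.
2. Calculate fresh count ≈ result / (1 − fractional loss). Here, 129 / 0.70 is about 184, so there is probably no true thrombocytopenia. Do not apply the 1.1 dilution factor again.
3. Keep 129 as the recorded measurement, and send the investigator the handling history with the clearly labeled estimate.
4. Obtain a new, promptly analyzed specimen to settle the classification and any pause. A typical loss may fit one person poorly, and a film reported as negative can still contain small aggregates.

To prevent a recurrence, specify EDTA unless the participant clumps in it, because its count is almost unaffected by rotation. Changing to magnesium sulfate alone will not solve the problem. It holds steady in a rack but also loses roughly a third after three hours of turning.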